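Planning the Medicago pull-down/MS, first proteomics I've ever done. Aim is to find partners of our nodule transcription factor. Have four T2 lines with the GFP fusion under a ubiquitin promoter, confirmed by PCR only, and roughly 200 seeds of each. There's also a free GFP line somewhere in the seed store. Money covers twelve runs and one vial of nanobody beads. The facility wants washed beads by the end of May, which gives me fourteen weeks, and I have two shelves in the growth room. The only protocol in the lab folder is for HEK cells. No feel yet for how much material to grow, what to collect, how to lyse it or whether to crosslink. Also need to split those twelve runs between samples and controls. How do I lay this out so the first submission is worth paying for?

I'd run four biological replicates each of the best fusion line, a second line and free GFP, using nodules. First establish that the fusion accumulates, which PCR cannot tell you.

1. In weeks 1 to 4, find the GFP seed and sow about 20 per line. Inoculate under low nitrogen, then check nuclear fluorescence and blot for intact fusion in young nodules. Don't reject a line on a blank leaf blot, since even a constitutively expressed factor may be degraded outside its usual tissue. T2 plants may segregate, so identify carriers.
2. By week 5, sow the best two lines and control, about 30 carriers per replicate plus pilot plants. Inoculate a week later.
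3. In weeks 8 to 9, freeze nodules or nodulated root segments, aiming for 1 to 2 g per replicate.
4. In weeks 10 to 11, pilot the pull-down. Replace the HEK lysis with grinding in liquid nitrogen and extraction in 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 0.5% NP-40, PVPP and protease inhibitors. Add Benzonase and 2 mM magnesium chloride to release chromatin-bound protein. Clarify, then bind to 25 µl beads for an hour at 4 °C. Skip crosslinking initially, since it needs extra optimisation.
5. In weeks 12 to 13, process samples and controls together, finishing with three detergent-free washes in the facility's preferred buffer.

Submit only if a blot of a tenth of the beads shows strong bait recovery. If recovery is poor, enrich nuclei first. Reserve 300 µl of beads before piloting.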